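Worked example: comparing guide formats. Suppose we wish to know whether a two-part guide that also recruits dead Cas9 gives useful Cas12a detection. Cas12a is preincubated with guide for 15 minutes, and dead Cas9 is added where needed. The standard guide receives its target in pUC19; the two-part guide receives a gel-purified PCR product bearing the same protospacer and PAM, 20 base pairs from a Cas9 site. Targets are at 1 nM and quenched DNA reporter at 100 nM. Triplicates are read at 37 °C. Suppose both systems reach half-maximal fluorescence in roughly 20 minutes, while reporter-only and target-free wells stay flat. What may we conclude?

We may conclude that the two-part guide gives useful Cas12a detection. It reports 1 nM target within tens of minutes, on about the same timescale as the standard guide.

The controls show where the signal comes from. Flat reporter-only wells mean that the reporter is stable, and flat target-free wells mean that the guides and proteins do not cause appreciable cleavage on their own. The rise therefore depends on target DNA. Since the reporter is in hundredfold excess over target, a substantial rise also reflects repeated cleavage by each activated enzyme, as expected of working Cas12a.

One might hesitate because one target is a plasmid and the other a linear PCR product. Supercoiling can help Cas12a open its target, and the extra plasmid DNA can modestly affect the search for it, so the two rates need not be strictly comparable. However, both forms are good activators, and they carry the same protospacer and PAM at the same molar concentration. The difference would matter if we were claiming a small speed advantage for one guide. It cannot create a target-dependent signal from a guide that does not work, and the two-part guide's performance is established against its own controls.

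Thus, Cas12a tolerates the extended guide with dead Cas9 present, and the system reaches half-maximal signal in roughly 20 minutes with no detectable background under these conditions.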